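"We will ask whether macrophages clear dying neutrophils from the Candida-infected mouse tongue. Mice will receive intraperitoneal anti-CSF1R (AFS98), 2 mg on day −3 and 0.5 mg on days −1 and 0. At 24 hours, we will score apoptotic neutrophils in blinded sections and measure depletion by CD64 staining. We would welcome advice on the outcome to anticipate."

This paragraph carries a definition of a cell type into a tissue where it has not been validated. Such definitions often take in additional lineages, whose behaviour is then reported as the target's. Counts of innate lymphoid cells suffer in this way when T cells, sharing their reporter and showing little T cell receptor, satisfy the same gate.

Here the additional lineage is the CD64-high Langerin⁺ dendritic cell. Its disappearance could persuade you that macrophages had been depleted, and unchanged clearance would then wrongly suggest that they are dispensable.

Anticipate that this schedule will remove most Langerin⁺ cells while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells remain at about control numbers. Monocytes and neutrophils will still arrive. The evidence is limited and the reason unknown, but you cannot present this as a macrophage-free tongue. Please replace the CD64 check with absolute counts of subsets defined by Langerin and CD11b, against infected isotype controls. Then either recast the aim around CSF1R blockade or validate another way to remove tongue macrophages.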